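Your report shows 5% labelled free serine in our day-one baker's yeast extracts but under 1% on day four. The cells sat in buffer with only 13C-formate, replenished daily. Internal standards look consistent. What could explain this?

My best bet is that the cells ran down their reserves. Baker's yeast can't grow on formate, but it can attach formate carbon to glycine to make serine, which takes ATP, NADPH and a glycine supply. All three become scarce with starvation, and refeeding may not prevent that, because oxidising formate yields only one NADH. Meanwhile, autophagy releases unlabelled serine from old protein and dilutes whatever is still being made. The day-one signal can therefore be real, although it may reflect exchange between serine and glycine without any net carbon gain.

The next possibility is that the feeding harmed them. Unused formate accumulates with daily additions and is particularly toxic at low pH, while consumption of sodium formate pushes the pH up. Less likely, an overlapping peak is distorting the serine ratio, which consistent internal standards wouldn't exclude.

Start with the existing data by comparing the amounts of labelled and unlabelled serine, corrected for natural abundance and normalised to the internal standard. If the labelled amount holds while the total rises, that points to dilution. If it falls, turnover with reduced synthesis or leakage is more likely. Check peak shapes and a second ion too, then measure pH and formate in any saved supernatant. Slower consumption after day one would fit starvation, without proving it.

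Next time, I'd sample triplicate flasks at 0, 2, 6, 24, 48 and 96 hours, alongside unlabelled formate controls. Follow viability by plating, measure formate every 5 to 12 hours, and replace only the formate consumed. On day four, move aliquots into fresh buffer with labelled formate and give them about 1 mM glycine, 2 mM glucose, both or neither for two hours. Recovery in fresh buffer alone implicates the spent liquid, recovery with glycine indicates a missing acceptor, and a need for glucose suggests energy or carbon shortage. No recovery with poor plate counts means the cells were dying.

If you simply need to demonstrate incorporation, harvest at about 24 hours, or sooner if formate consumption drops sharply. Keep the extracted pellets too, since protein-bound serine may retain a little label after the free pool has lost it.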